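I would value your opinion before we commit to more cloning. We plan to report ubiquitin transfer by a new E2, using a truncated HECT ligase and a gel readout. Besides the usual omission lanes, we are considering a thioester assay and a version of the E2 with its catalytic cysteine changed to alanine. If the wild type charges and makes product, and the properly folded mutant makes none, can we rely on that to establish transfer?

Yes. That pattern justifies concluding that your E2 transfers ubiquitin under those conditions.

Omission lanes alone would not, because taking out the E2 also takes out a binding surface and whatever was purified with it. A shortened HECT ligase can even produce polyubiquitin with a variant lacking the catalytic cysteine while the no-E2 control looks perfect. There is only a little evidence, from human HUWE1 with Leishmania E1 and UEV1, so your ligase may or may not do it. I would proceed in this order.

1. Establish the thioester. Combine 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP at room temperature for no more than ten minutes. Include no ligase or partner, as a partner can diminish the band. Compare reduced and unreduced samples for a shift that reduction erases, and test another E1 if you see none.
2. Give the mutant the most care. Purify it apart from the wild type, verify its folding, and use the two at identical concentrations next to a no-E2 lane. This connects loading to product formation.
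3. Get a second reading from a compatible RING ligase, such as BIRC2 or RNF8. Use 100 nM E1, 2.5 µM E2, 1 µM ligase, 100 µM ubiquitin and 5 mM ATP at 30 °C for one hour. A missing smear may only reflect a need for a partner, a primed substrate or a different ligase.
4. If the E2 is of the Ubc13/UBE2N type, perform the ligase reactions in both the presence and the absence of its variant partner. Inspect them for monoubiquitination and free chains before calling any negative.

Should the mutant produce a smear after all, postpone the claim. Fresh proteins, full-length ligase or an E1-free discharge assay with purified, charged E2 are then the first things to try, without any promise of success. If you get the pattern you describe, report transfer.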